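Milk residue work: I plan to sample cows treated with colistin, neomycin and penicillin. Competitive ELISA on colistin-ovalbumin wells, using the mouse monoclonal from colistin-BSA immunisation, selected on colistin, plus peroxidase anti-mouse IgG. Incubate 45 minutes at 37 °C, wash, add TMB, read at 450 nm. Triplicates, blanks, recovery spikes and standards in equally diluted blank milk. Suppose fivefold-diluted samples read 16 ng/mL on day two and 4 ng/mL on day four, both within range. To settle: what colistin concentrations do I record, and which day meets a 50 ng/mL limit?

Let's start with what a competitive ELISA is built on: clean standards in buffer, where only free colistin keeps the antibody off the coated well. That assumes nothing else binds the antibody, the analyte stays available, and samples behave like standards. We have milk from cows given three drugs, so we should check those assumptions.

First, could the other antibiotics pass for colistin? Neomycin shares its abundance of positively charged amino groups, but it is an aminoglycoside, whereas colistin is a cyclic lipopeptide. Penicillin is also structurally unrelated. To bring day two down to the limit, they would have to account for 30 ng/mL of apparent colistin in the milk. With neomycin at, say, 1,000 ng/mL, that takes 3% cross-reactivity, which is unlikely for a monoclonal selected on colistin. Polymyxin B would be a credible cross-reactant, but these cows haven't received it. Changing the carrier from BSA to ovalbumin also keeps carrier recognition out of the signal.

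Second, does milk hide colistin or disturb binding? Casein and fat can associate with it, and some can stick to plastic. However, our standards sit in equally diluted blank milk, so they experience much the same effects. For day four to fail, we would have to be recovering less than 40% of the colistin relative to those standards, and our recovery spikes would expose a loss that large. Neither concern is likely to move a result across the limit.

So, taking the readings as concentrations in the diluted samples, we multiply by five. We record 80 ng/mL for day two and 20 ng/mL for day four. Day two exceeds the 50 ng/mL limit, and day four meets it.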